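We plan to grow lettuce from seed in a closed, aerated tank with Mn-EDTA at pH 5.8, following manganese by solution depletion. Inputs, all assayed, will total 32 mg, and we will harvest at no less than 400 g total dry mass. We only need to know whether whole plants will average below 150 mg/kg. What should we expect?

A mixing error might ordinarily spoil the calculation, but you are assaying every input.

You are attributing a whole difference to one process, which inflates it whenever something else contributes. In stool fermentations, acids carried in with the food get counted as bacterial products in this way. In tanks like yours, anything from none to over half of the vanished manganese may be in neither shoots nor roots, so an actual uptake figure takes tissue concentrations and dry masses.

To mislead you, though, that overestimate would have to carry the result across your threshold. Even complete depletion gives only 32 mg in 0.4 kg, or 80 mg/kg, and losses elsewhere can only lower the true value. Expect to be well under 150. Use depletion as planned, and report the undiscounted result as a maximum.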